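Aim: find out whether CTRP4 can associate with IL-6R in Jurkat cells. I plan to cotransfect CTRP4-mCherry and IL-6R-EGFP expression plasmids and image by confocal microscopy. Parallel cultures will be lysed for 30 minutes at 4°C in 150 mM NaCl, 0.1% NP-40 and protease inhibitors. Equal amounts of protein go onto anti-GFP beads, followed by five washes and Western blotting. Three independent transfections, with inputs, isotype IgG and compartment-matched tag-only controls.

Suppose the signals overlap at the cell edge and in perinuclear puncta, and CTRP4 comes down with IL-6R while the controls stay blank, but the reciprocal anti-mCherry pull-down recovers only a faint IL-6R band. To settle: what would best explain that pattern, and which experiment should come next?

Both of your proteins enter the secretory pathway, so overlap near the nucleus and cell edge is plausible, although shared trafficking could produce it without binding. From there, CTRP4 can be secreted, remain unbound inside the cell or reach lysosomes, where mCherry can outlast its partner. IL-6R can shed its ectodomain, leaving a cytoplasmic tag behind. Mild lysis may then leave some receptor in the pellet, and five washes will remove some bound partner.

Could the faint reciprocal band mean the association is spurious? Each pull-down samples a different pool. If, for illustration, CTRP4 is in tenfold excess, complexes could contain half the receptor but only 5% of the CTRP4. Unbound CTRP4 and free mCherry would then occupy most of a limited bead capacity. That is ample to explain the asymmetry, while your blank controls argue against sticking to tags or beads.

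The proteins might also meet only after lysis, though dilution and their overlap in cells make that less likely. Overexpression could favour a weak interaction, which limits claims about native T cells, but you are asking whether they can associate in Jurkat cells.

The best explanation is a real association involving a small fraction of the mCherry-bearing material. Next, I would test binding of purified CTRP4 to intact Jurkat cells at 4°C, comparing IL-6R knockout, parental and receptor-restored cells, with unlabelled CTRP4 as competitor. Receptor-dependent, competable binding would confirm the association without lysis or bead capture. Showing direct contact would then require both proteins purified.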